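Rabeprazole-type probes are meant to reveal which subunit of a protein complex has a reactive zinc site. Their disulfide attachment is exchangeable, however, so free thiols can remove the probe or carry it onto a partner. A weak target band can therefore follow a perfectly efficient reaction.

Viral tracers are meant to reveal where one brain region sends its fibres. Injected into the cerebellar nuclei, they can also infect a neighbouring region, probably by flowing along a tract, and larger volumes appear to add more false connections. Both labels can end up beyond the intended site, so inspecting that site alone misleads.

Exercise

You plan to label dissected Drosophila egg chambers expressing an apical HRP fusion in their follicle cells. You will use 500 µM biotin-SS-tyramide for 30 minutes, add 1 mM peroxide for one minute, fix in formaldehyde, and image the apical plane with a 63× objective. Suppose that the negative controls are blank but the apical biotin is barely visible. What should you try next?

Solution

A mobile label is being judged at just one location. The dim apical plane resembles the weak band, and the unexamined depth of the tissue may conceal the labelled partner. Under these conditions it does: most signal lies on the basement membrane, micrometres away. Radicals probably saturate local targets and spread, rather like excess tracer. Diagnosing poor penetration would send you towards more substrate or detergent, in a tissue that is already overlabelled.

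Unlike the zinc probe, this label probably moves before it attaches, so the remedy is to produce fewer radicals. First image bait and biotin across the entire depth, since blank controls cannot establish proximity. Then lower the substrate through 50, 40, 20 and 10 µM at constant timing. A tenfold dilution may not suffice. Alternatively, stop the reaction at 15 seconds. Choose conditions that give overlapping peaks and dependable signal, and repeat the search for every new compartment or preparation.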